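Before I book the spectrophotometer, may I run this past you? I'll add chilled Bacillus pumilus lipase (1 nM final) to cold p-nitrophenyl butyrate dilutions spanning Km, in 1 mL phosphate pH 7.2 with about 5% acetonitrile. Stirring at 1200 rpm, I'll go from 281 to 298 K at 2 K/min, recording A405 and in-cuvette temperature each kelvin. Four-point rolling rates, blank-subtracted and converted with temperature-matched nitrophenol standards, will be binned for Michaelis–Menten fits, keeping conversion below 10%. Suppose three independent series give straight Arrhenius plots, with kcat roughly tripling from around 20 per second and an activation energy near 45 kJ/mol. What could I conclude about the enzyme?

Let's first check that the numbers fit together. Going from 281 to 298 K with a barrier of 45 kJ/mol gives a factor of 3.0, so kcat runs from about 20 to 60 per second. The ramp takes 8.5 minutes, and 1 nM enzyme makes roughly 20 µM product at saturation, less at lower substrate. A four-point window spans 90 seconds and gives roughly 0.02 absorbance units at the cold end under saturation, which is measurable. Its 3 K width barely distorts such a gentle exponential.

We should ask whether warming changes the colour as well as the rate. Nitrophenol is near its pKa at pH 7.2, so the absorbance of accumulated product drifts, by roughly 1% per kelvin. Ignoring that could shift the activation energy by several kJ/mol. Our temperature-matched standards handle it, provided we convert each absorbance to concentration before taking slopes. The blanks cover spontaneous hydrolysis, and the in-cuvette probe covers thermal lag.

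We might also worry that time and temperature rise together, so enzyme lost to surfaces or stirring would flatten the slope. A 20% loss would cost about 9 kJ/mol. But this is a short run at mild temperatures with little cosolvent, and nothing suggests a loss that large. Substantial inactivation would also tend to bend the plots, although straightness alone cannot exclude a steady decay.

So we can conclude that turnover of this substrate follows ordinary Arrhenius behaviour from 8 to 25 °C, with an apparent activation energy near 45 kJ/mol, an activation enthalpy near 43 kJ/mol and a Q10 of about 1.9. There is no sign of unfolding or a change in rate-limiting step over that range. The data do not identify whether acylation or deacylation limits turnover, but they do support that temperature dependence, so go ahead and book.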